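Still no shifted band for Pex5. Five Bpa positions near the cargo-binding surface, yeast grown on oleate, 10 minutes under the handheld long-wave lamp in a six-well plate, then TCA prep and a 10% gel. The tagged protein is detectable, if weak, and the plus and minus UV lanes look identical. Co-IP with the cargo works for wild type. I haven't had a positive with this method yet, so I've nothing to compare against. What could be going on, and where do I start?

My best bet is too little UV, compounded by a weak signal. Often only a few percent of a protein crosslinks, so a faint Pex5 band can leave the product invisible. Start by getting a published Bpa positive control, ideally with its plasmids and strain, and work through these alongside it.

1. Increase the dose. Handheld lamps are weak, so confirm that yours emits at 365 nm, remove the lid and place it 1 to 2 cm above a thin layer of cells on ice. Wash off the oleate first, since the cloudy medium scatters light. Try 15, 30 and 60 minutes, or borrow a stronger lamp.

2. Confirm Bpa incorporation. Blot each mutant grown with and without 1 mM Bpa, keeping it present throughout oleate induction. Full-length protein should depend on Bpa. If it doesn't, you are seeing readthrough, or possibly a truncation if the tag is N-terminal. If yield is poor, compare with glucose and check that the synthetase promoter is active on oleate. If incorporation stays poor and your backbone is pESC-LEU, try another marker or delete the leucine tRNA gene upstream of LEU2, which can impair Bpa incorporation.

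3. Improve detection. Immunoprecipitate Pex5 from 50 to 100 OD units after denaturing lysis and dilution of the SDS, then probe for both Pex5 and cargo. Use a 7% or gradient gel with wet transfer, and keep the top of the gel, since adducts can run very slowly. Ubiquitinated Pex5 will appear in both UV lanes.

4. Reconsider the sites. Wild-type co-IP doesn't show that the mutants bind, so repeat it with each. Bpa inside the pocket can block binding, while Bpa too far away cannot reach. Use a structure to choose five to ten more positions around the rim, favouring those facing cargo methionines.

If the positive control fails, fix the lamp or incorporation before making more mutants. If it works, concentrate on enrichment and sites. Should Pex5 remain negative, overexpress the cargo, use an import mutant such as pex14 deletion to accumulate cytosolic complexes, or irradiate the immunoprecipitated complex on beads.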